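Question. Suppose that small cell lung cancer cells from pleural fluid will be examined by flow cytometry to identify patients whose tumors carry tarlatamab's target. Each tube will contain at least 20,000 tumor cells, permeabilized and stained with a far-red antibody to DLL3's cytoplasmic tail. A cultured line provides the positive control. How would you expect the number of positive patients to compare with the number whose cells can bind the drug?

Model answer. Sampling too few cells is not a serious risk with 20,000 per tube.

However, a single label is being trusted to reveal every variety of its target. Varieties that take it up badly drop out of the count. The membrane dye DiI, for example, can fill thin, protein-induced tubules poorly, possibly through uneven partitioning, so real protrusions go uncounted.

Here the overlooked variety would be DLL3 with a changed tail and an intact extracellular domain, where the drug binds. Any such cases would push the patient count down, although permeabilization could also push it up by revealing internal DLL3 that the drug cannot reach.

In circulating tumor cells, altered tail splicing can apparently produce negative staining despite a response to tarlatamab, with no warning from control lines. In pleural fluid this is a suspicion, and the size of any shortfall is unknown. Negatives should be reported as "cytoplasmic epitope not detected". Stain an unpermeabilized aliquot for the extracellular domain, and sequence the transcript's tail-encoding region. A missed variant should show surface staining together with altered splicing.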